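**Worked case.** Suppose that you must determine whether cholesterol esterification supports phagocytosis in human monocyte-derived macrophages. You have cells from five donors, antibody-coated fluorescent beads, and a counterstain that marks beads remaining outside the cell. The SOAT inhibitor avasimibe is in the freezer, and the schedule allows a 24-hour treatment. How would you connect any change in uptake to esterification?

**Solution.** Surface-bound beads might be mistaken for swallowed ones, but the counterstain already distinguishes them.

The harder step is passing from an inhibitor to an enzyme when the readout depends on many cell components. An inhibitor may alter several of those components at once. Showing that its advertised target is blocked in living cells leaves the others unexamined.

Engulfment involves membrane sphingolipids as well as cholesterol, and avasimibe can disturb both. In activated human CD4+ T cells, it suppresses glucosylceramide synthase (GCS), increasing plasma membrane ceramide and depleting hexosylceramide to about the extent seen with the GCS inhibitor D-PDMP. That evidence is slender, and macrophages need their own check. If they behave similarly, avasimibe alone could exaggerate their need for esterification.

Divide each donor's cells among vehicle, avasimibe, pactimibe (a SOAT inhibitor that spares GCS in T cells) and eliglustat (a selective GCS inhibitor). Choose non-toxic doses, with similar ester loss under the two SOAT inhibitors. D-PDMP cannot replace eliglustat, since in some cell lines it also traps cholesterol in lysosomes. Alongside uptake, measure esters, free cholesterol, and plasma membrane ceramide and hexosylceramide.

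An effect shared only with eliglustat points to GCS, while one shared with both comparators may involve both pathways. Attribute it to esterification when pactimibe reproduces it with sphingolipids intact and eliglustat fails to, and confirm by knockout where possible.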